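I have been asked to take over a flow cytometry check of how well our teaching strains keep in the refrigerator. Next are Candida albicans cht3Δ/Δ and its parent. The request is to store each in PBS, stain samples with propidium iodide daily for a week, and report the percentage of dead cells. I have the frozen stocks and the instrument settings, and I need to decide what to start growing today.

A quick run from YPD broth could make the mutant seem to die faster than it does. It forms chains there, and one dead member could make an entire chain score positive. Discarding the large events would leave me with a possibly unrepresentative minority, and I cannot rely on sonication to break septa.

Since chaining depends on how the cells grow, I will prevent it at that stage. I will pour Winge agar with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Both strains get 24 hours at 30°C, then 14 hours at 30°C on a fresh plate. From there they are washed directly into PBS, with no liquid culture.

The basis for this is only qualitative, so I will count cell bodies in a few hundred particles per strain. I want similar averages, mostly from singles and budding pairs. I will then gate area against width in forward and then side scatter, and compare singlet fractions. If clusters persist, I will score dead cells by microscopy. My storage advice will specify the medium and growth phase.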